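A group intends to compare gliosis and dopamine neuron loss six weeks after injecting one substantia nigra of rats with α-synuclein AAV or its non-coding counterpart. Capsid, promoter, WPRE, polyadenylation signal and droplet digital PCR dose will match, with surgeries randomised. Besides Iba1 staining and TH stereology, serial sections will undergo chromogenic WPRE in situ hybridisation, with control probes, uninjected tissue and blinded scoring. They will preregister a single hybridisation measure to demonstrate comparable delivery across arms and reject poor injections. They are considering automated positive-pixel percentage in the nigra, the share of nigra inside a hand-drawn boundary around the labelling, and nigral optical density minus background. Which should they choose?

Positive-pixel percentage and optical density both measure how much label a section contains. They serve as delivery measures when each delivered genome yields similar signal and the transduced cells survive until collection, as when one harmless reporter vector is compared across animals. Neither condition is assured here.

A WPRE probe largely detects vector RNA. Matching capsid, promoter, polyadenylation signal and dose removes several sources of imbalance, but the transcripts still differ. One is a translated message, while the other is non-coding and may differ in export and stability. Equal delivery could therefore give unequal staining per cell. In addition, α-synuclein is expected to kill some of the neurons producing the signal, so at six weeks a particularly successful injection could look weak.

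Optical density responds directly to both effects, and subtracting background corrects neither. Positive-pixel percentage is less sensitive to intensity once staining is strong, but faint cells fall below threshold and dead cells contribute no area. Automation would make this bias reproducible without removing it. Either measure could suggest unequal delivery where none existed, or exclude the animals with the greatest lesions.

A boundary around the labelling instead records how far the vector reached. A territory with fainter or fewer labelled cells keeps roughly the same outline, whereas a misplaced or failed injection leaves much of the nigra outside it. Subjectivity is the obvious cost, but blinded scoring limits bias in drawing, and control probes and uninjected tissue establish what counts as real signal. Near-total loss of labelled cells could still shrink the outline, although that would distort the other two measures at least as badly. The outline also cannot establish equal genome copies per cell, but with input dose already matched, placement and spread are the main remaining questions.

The group should preregister the share of nigra inside the hand-drawn boundary and describe it as anatomical coverage. The nigra forming the denominator should be defined from anatomical landmarks rather than TH staining, so that neuron loss does not shrink the reference area.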